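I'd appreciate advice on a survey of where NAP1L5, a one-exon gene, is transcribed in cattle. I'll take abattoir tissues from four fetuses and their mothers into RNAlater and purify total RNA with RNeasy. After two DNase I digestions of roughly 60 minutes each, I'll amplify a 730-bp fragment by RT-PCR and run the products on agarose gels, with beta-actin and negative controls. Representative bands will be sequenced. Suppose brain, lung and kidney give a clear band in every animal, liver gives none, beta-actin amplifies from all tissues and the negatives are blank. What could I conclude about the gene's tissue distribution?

With a one-exon gene, leftover genomic DNA would give the same band and sequence as the transcript, and a water blank wouldn't reveal it. However, column purification followed by two hour-long DNase digestions should leave very little amplifiable 730-bp template. Your liver samples also carry the same gene and go through the same process, yet give nothing. Liver is an imperfect blank because it yields more RNA relative to DNA, but contamination would have to survive both digestions in three tissues from all eight animals and never show in liver. That is unlikely, and including no-RT reactions among your negatives would document it.

The other difference is that abundant beta-actin, especially as a shorter amplicon, tolerates degraded RNA better than your target does. That could hide weak liver expression, but with prompt RNAlater preservation it is unlikely to erase a strong signal in every animal.

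You could reasonably conclude that NAP1L5 is transcribed in brain, lung and kidney in both fetal and adult cattle, and is undetectable in liver under these conditions. The result is qualitative, so it doesn't rank the positive tissues or exclude trace expression in liver.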